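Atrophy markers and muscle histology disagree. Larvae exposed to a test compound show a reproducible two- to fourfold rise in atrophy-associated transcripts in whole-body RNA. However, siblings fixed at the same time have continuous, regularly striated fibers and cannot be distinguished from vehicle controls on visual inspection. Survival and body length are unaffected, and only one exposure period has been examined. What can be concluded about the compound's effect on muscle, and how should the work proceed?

The compound induces atrophy-associated transcripts, but muscle atrophy has been neither shown nor excluded. The results need not conflict, because atrophy makes fibers thinner while usually leaving them continuous and striated, and a modest size loss is easily missed by eye.

The likeliest explanations are that thinning has gone unmeasured or that transcription has risen ahead of protein loss. Alternatively, the signal may reflect a transient stress or fasting response, or come from other tissues, particularly if the markers are broadly expressed FoxO targets or autophagy genes.

Start with the siblings already fixed. Measure fiber cross-sectional area and total myotome area at the same somite, blind to treatment, in roughly 15 larvae per group. Treat the larva as the unit of analysis and confirm across three clutches.

Next, sample at the original endpoint, one and two days later, and after washout, pairing size measurements with trim63a and fbxo32 qPCR on trunks. Verify reference gene stability, match feeding between groups, and include dexamethasone or fasting as a positive control. In situ hybridization can locate the signal if trunks show no rise.

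Weakened fibers can also look intact, as after dexamethasone, probably because larvae swim too little to tear them. To check whether this applies to the compound, hold awake zebrafish larvae at 39 °C for an hour to stimulate swimming just before fixation, then count detached fibers by phalloidin. Include heated vehicle and unheated controls, since heat is itself a stress.

Fibers that shrink from their starting size indicate atrophy, whereas fibers that merely enlarge more slowly indicate impaired growth. If size, swimming and integrity under challenge remain normal while the positive control responds, report a transcriptional response without detectable muscle loss under these conditions.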